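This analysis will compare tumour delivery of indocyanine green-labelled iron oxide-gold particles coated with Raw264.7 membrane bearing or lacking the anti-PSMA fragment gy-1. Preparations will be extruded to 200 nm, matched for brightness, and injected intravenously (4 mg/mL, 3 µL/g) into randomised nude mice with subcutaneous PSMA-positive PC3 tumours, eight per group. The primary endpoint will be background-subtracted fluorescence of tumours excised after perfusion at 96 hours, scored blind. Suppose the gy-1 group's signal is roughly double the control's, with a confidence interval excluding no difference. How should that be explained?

If attributing the doubling to PSMA binding proved wrong, the likeliest hidden step would lie between injection and arrival at the tumour. Matching size and brightness does not match blood clearance, and a longer-circulating particle has more opportunity to leak into a tumour. Perfusion removes particles still in the vessels but cannot undo that earlier exposure.

To explain the whole result, however, gy-1 would have to roughly double cumulative blood exposure. Both preparations have the same core, extrusion size and parent membrane, which should dominate their recognition by liver and spleen. One added antibody fragment has no obvious means of halving clearance. It lacks an Fc region for recycling, and exposed foreign protein is more likely to be neutral or to hasten removal. A modest difference is possible, but a twofold advantage is unlikely.

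Another hidden step is dye loss, since the endpoint detects indocyanine green whether or not it remains on particles. Released dye is rapidly cleared by the liver, though, and both preparations should leak similarly. Little free dye should remain at 96 hours to create a difference between groups.

The best explanation is therefore gy-1 binding to PSMA. Both particles enter the tumour largely passively, but those bearing gy-1 attach to tumour cells, are internalised and are retained better, an advantage that a late endpoint favours. The result supports roughly twofold greater retained label. PSMA-negative tumours or competition with free gy-1 would establish receptor dependence directly, but targeting is the reasonable reading as it stands.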